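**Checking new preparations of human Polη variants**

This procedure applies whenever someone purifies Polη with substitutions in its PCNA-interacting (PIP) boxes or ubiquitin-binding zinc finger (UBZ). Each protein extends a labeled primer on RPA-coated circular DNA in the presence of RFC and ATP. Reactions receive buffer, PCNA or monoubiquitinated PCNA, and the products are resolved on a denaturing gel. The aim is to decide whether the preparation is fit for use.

1. **Write predictions from the remaining motifs.** With no PIP boxes, expect both clamps to reduce extension. Loading apparently blocks primer access, and the UBZ cannot stimulate unaided. With only PIP2 and the UBZ, expect a decrease with PCNA and a slight increase with the ubiquitinated form.
2. **Use standard conditions, because protein ratios may matter.** Combine 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer in 50 mM NaCl and 10 mM magnesium chloride. Incubate for 10 minutes at 30°C.
3. **Include wild type.** Its stimulation confirms loading.
4. **Judge catalysis from the buffer lane.** Compare it with a reference preparation, since clamp lanes understate a triple mutant's activity.
5. **Divide each clamp lane's extended fraction by the buffer value.** Pass a normally active triple mutant when both ratios are below one. Requiring "unchanged" would fail sound protein.
6. **Investigate other outcomes.** Equal lanes suggest poor loading or saturation, while stimulation suggests a mix-up or contamination.
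7. **Set limits from verified replicates.** The supporting evidence is only qualitative.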